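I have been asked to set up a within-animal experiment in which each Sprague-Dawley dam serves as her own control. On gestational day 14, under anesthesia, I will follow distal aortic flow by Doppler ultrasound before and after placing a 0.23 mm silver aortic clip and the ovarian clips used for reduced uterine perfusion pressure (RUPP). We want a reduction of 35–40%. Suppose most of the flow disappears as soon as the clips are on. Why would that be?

I should believe that reading. In these animals, this clip removes about 85% of downstream aortic flow in the first minutes, despite the 35–40% associated with RUPP. Changing the instrument does nothing to the restriction.

The reason is unsettled. Perhaps the gap is just too narrow, or perhaps anesthesia and spasm deepen the fall for a while. Neither idea has been tested, and my recordings won't decide between them.

What I need is a different gap. Practical experience points to about 0.43 mm, so I will start there in a few pilot dams. With a flow probe below the clip site and anesthesia steady, I will record for ten minutes before clipping and five after. My reduction is 100 × (1 − flow after/flow before). Even with this design I want pilot shams, dissected identically with a clip on fat, and their flow should hold level.

A wider clip may not cause hypertension, so I will recheck blood pressure. I will adjust the gap until the probe shows 35–40%, then use that gap for the ultrasound series.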